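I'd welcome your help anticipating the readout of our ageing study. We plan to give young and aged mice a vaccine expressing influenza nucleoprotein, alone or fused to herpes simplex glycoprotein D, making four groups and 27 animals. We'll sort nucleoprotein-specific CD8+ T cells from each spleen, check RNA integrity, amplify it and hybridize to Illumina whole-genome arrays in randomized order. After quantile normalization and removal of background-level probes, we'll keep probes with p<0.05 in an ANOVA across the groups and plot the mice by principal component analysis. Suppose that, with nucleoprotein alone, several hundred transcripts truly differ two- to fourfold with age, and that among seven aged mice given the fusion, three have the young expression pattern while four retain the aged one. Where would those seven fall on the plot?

The first question is whether the age-dependent probes survive the filter, since a mixed group inflates the ANOVA's within-group variance. A two- to fourfold change is 1 to 2 log2 units, against a rough residual standard deviation of 0.3. For a 1.5-unit change, the three-to-four split adds about 3.9 to the residual sum of squares, or 0.17 per degree of freedom. Residual variance rises from about 0.09 to 0.26, but the young and aged nucleoprotein-only groups alone supply a between-group mean square of roughly 2.5. That gives an F near 10 against a threshold near 3, so most true age probes should remain.

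The second concern is that the lenient cutoff or the projection might manufacture subgroups. Of roughly 10,000 to 20,000 expressed probes, 500 to 1,000 could pass by chance. These have small differences spread over several directions, however, and are selected for separating the assigned groups, so they do not favour a split within one. By comparison, 300 transcripts shifting together by 1.5 units separate the young and aged patterns by about 26 units, while individual scatter along that axis should be a few units at most, allowing for correlated noise. A stricter cutoff or hierarchical clustering should recover the same division. Principal component analysis also places each mouse by its own expression values, so a shared label cannot pull the seven to their average.

The seven should therefore split along the age axis, probably the first component, with three towards the young mice and four with the aged nucleoprotein-only mice. Their group mean would be intermediate, but the individual animals would form two sets. Any separate effect of glycoprotein D could displace them along another component without removing that split.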